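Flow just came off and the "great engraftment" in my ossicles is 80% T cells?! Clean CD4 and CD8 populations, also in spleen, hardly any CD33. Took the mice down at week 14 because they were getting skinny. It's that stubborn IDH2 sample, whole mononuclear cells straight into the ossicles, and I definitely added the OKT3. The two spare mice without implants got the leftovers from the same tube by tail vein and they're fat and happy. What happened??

The patient's T cells almost certainly expanded and caused graft-versus-host disease, and I believe you about the OKT3. It can work by tail vein yet fail in an ossicle, probably because it only coats T cells for the mouse to clear, and those placed in the niche escape. A slow AML then gives them time to take over. Your healthy spares fit that, although two mice, possibly on a lower dose, don't prove it.

Bleed those two for human CD45, CD3 and CD33. Little or no CD3 points to the route, while plenty suggests the OKT3 treatment was inadequate for both. Keep them to about 30 weeks if well, as they may yet engraft. Liver and skin histology from the sick mice would confirm the diagnosis.

Next time, give ossicle-bearing mice 0.4 to 1 million OKT3-treated cells by tail vein, unwashed. AML generally colonizes established ossicles about as well that way, even without irradiation. Results vary between labs, so pilot it with this sample, bleeding monthly for CD3 and CD33. Analyze each ossicle at harvest, since weak grafts may never show in blood.

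If you need direct injection, deplete with CD3 magnetic beads, aiming for under 0.1% T cells, and thaw extra to cover losses. Check purity before adding OKT3, which masks CD3 staining. If T cells return, add intraperitoneal OKT3 weekly for the first month of the following round, or sort the blasts.

Don't write off the sample, since activated T cells can suppress AML and week 14 is early, and don't passage this harvest unsorted. If any cells remain, sort the CD33-positive ones and test for the IDH2 mutation.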